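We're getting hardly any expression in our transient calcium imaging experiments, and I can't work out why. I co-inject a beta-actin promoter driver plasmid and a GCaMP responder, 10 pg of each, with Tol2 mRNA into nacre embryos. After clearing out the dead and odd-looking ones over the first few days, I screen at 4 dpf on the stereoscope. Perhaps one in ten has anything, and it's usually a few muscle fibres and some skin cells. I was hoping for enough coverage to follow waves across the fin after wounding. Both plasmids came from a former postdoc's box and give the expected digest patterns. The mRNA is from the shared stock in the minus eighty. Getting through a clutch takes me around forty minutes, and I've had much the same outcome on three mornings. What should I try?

I'd first suspect that you're discarding the embryos that express well. Check which driver you have. Strong ubiquitous Gal4 can be toxic, especially with VP16 or VPR, so the normal survivors tend to be those that received least. Degraded mRNA and late injection come next, since scattered muscle and skin cells are also typical of unintegrated plasmid.

1. Look before you clear. Score one clutch at about 8 and 24 hours, separate bright from dim, and follow both to day five. If the bright ones become your dead and deformed embryos, titrate the driver to 1, 2 and 5 pg, holding the responder at 10 pg. Include a responder-only group to control for injection damage. If no Gal4 dose gives healthy larvae with good coverage, restrict it to skin or switch to QF-VPR with a QUAS:GCaMP responder. QF's DNA-binding domain appears much better tolerated, though you'll still need to titrate.

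2. Test the mRNA that same morning. Inject a proven ubiquitous GFP Tol2 plasmid with and without it. Coverage should be clearly broader with transposase by day two or three. If it isn't, or the RNA smears on a gel, make fresh single-use aliquots and use 25 pg per embryo.

3. Inject earlier. Forty minutes takes you to first cleavage, so pull dividers in stages and put about 1 nl into the cell within twenty minutes of laying.

4. Check what the stereoscope misses. Resting GCaMP is dim, so put a few apparent negatives on your imaging microscope and nick the fin. If cells light up, screen there or add a red marker.

5. Sequence both plasmids if those checks don't explain it. Digests can miss mutations, lost UAS repeats or a damaged Tol2 end.

For following waves, it's simpler to drop the binary system and put GCaMP directly behind krt4 for superficial skin, or ubi for broad expression. Transients will still be mosaic, so select for fin coverage and raise some as founders, or request an established line.

If younger fish will do, try 100 to 200 pg of GCaMP mRNA and wound at two days. It gives much more even coverage, though the signal fades with age.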